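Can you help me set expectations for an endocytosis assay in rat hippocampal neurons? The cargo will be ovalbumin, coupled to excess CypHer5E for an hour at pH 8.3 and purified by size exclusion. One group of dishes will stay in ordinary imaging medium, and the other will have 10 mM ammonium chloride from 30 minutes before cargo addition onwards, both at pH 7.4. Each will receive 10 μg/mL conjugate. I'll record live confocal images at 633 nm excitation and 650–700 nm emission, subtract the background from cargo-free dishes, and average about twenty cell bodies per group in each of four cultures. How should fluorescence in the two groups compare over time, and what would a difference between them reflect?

Untreated neurons should develop fluorescent puncta over tens of minutes and keep brightening over the next hour or two. The ammonium chloride group should rise more slowly and stay dimmer, though not necessarily at background. The gap reflects reduced acidification of the compartments receiving the cargo.

CypHer5E fluoresces when protonated, so it brightens as ovalbumin moves from the medium into endosomes and lysosomes. Ammonia crosses membranes and takes up protons in those vesicles, raising their pH within minutes, and your continuous exposure maintains that effect. Raised vesicle pH can also slow trafficking, but dim cells may still contain plenty of cargo.

Could ammonium chloride dim the dye directly? It would need to be an exceptionally efficient quencher at 10 mM, given a cyanine's excited-state lifetime of roughly a nanosecond. Ammonium neither absorbs red light nor has an obvious way to quench or shift this dye, and the added chloride is under a tenth of that already in the medium. With both media at pH 7.4, you can read the difference as acidification-dependent signal.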